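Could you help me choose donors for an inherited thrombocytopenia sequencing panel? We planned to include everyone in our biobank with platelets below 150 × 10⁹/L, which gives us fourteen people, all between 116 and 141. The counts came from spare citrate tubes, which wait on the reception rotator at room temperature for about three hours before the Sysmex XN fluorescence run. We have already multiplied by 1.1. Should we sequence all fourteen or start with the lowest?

Recount them before sequencing anyone, because they probably have normal platelets. Even gentle rotation clumps platelets in citrate, and fluorescence counting cannot recover them. Expect to lose about 30% in three hours, roughly twice the loss in a standing tube, so the customary 10–20% allowance is too small. Dividing your values by 0.70 gives approximately 166–201 × 10⁹/L, all above your cutoff. Individuals vary widely, so decide eligibility from a fresh, promptly counted sample, using EDTA unless it clumps that donor's platelets. Consider sequencing only those who remain low.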